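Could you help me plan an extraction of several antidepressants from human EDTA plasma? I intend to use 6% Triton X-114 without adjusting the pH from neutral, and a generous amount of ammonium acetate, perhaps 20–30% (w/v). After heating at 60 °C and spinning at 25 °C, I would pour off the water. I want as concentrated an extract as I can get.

That much salt can put your extract between two aqueous layers, and the bottom one stays to dilute it when you pour. Using 10% gives two layers and sacrifices only about a tenth of the recovery at 20%.

If higher salt proves essential, count layers in spiked plasma, decant, and try drawing off any bottom water by microsyringe. That could improve the extract, as I would expect, or merely add handling, so compare volume, recovery and matrix effect with poured-only and 10% tubes.

Start with 10% at about pH 10, which recovers roughly a third more than neutral, and decant.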